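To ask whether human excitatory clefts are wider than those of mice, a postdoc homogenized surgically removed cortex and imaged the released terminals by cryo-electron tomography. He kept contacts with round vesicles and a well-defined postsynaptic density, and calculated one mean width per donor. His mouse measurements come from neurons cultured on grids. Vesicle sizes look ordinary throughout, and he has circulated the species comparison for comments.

Split the human contacts by whether the postsynaptic membrane forms a sealed compartment, and redo the comparison with the sealed group. A terminal left holding an open patch can remain attached across a gap nearly 10 nm wider than in an intact synapse, whereas sealed ones tend to stay close. Only the human material was homogenized, so this alone could create an apparent species difference. Ordinary vesicles and well-defined densities do not exclude it.

He should inspect each membrane through the full tomogram with the widths hidden, leaving ambiguous cases in a third group. Next he should tabulate each group's count and mean per donor, and subtract sealed from open. A recurring excess within donors cannot come from species, age or buffer differences. This check is needed because the effect is known from sparse rodent evidence and may vary with the isolation protocol.

Ideally, he should also isolate mouse cortex identically, check its sealed contacts against intact mouse synapses, and compare sealed with sealed across species. Otherwise, tissue source and handling remain competing explanations.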